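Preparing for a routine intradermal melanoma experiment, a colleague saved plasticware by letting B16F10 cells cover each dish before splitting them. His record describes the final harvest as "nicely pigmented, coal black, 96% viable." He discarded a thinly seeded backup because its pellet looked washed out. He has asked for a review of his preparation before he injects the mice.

The backup was probably the better culture. Gray-to-white B16F10 pellets are associated with more dependable tumors, whereas coal-black ones suggest cells that have become overgrown and dendritic. His viability count cannot clear the batch, because cells can remain alive after shifting to a state that grows poorly in mice. Injecting them risks small tumors and animals with none.

He should restart from the freezer and, above all, hold confluence under 80% throughout the expansion. That means splitting first at 50–60%, using more dishes, and inspecting the pellet during each of three to five passages. Any black pellet calls for another thaw. The dark cells might recover if replated thinly, but he should not stake a cohort on that.

With a pale harvest that is at least 95% viable, he can inject 200,000 live cells per mouse. Four days later, over 90% of the animals should bear tumors larger than 2 mm. Since support for the color rule comes from a single laboratory, he should keep pellet photographs with those measurements to see how well it holds.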